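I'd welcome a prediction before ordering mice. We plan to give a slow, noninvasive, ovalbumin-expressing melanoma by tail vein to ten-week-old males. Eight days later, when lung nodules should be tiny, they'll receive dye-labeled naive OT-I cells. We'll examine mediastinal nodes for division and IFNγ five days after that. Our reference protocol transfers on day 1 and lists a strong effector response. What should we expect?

You are borrowing an expectation from a freshly perturbed system and applying it to one that has had time to recover. Anything the perturbation contributed may have disappeared by then, even though the object under study remains.

In the reference protocol, cells dying after injection probably put antigen-presenting cells into an activated state. Your T cells will miss that episode. Expect much less IFNγ, and be careful about attributing the shortfall to tiny nodules releasing too little antigen.

What is known from this model, and couldn't be guessed from timing alone, is that small established nodules can supply enough antigen. Naive CD8 cells become activated and divide, but mostly fail to acquire IFNγ production, even when the tumor is stable and the node contains no tumor. Poor dendritic cell activation might explain that, although suppressive factors haven't been excluded. Results elsewhere are mixed, so treat my prediction as something to verify.

Add a day 1 positive control and unchallenged recipients, keeping your five-day interval throughout. Take extra mice 24 hours after each transfer for CD69, which is transient. Baseline CD69 with low IFNγ would suggest that the antigen went unnoticed. Raised CD69 and diluted dye with low IFNγ would point to incomplete differentiation.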